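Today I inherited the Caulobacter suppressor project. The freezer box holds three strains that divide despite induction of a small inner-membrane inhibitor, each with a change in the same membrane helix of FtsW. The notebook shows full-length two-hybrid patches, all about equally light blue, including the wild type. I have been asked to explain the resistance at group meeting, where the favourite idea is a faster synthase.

I need to image the inhibitor in these mutants first, with each allele as the only ftsW at its native locus. I'll count inhibitor-positive rings using a separate division marker and confirm equal amounts of uncleaved fusion. Those patches could look identical even if recruitment were gone. Then I'll seek a stable fragment that finds midcell unaided, inhibitory or not, and repeat the patches with it beside the full protein. Vacant rings plus weaker fragment binding would point to failed recruitment. Until I've looked, I can't argue for a faster synthase.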